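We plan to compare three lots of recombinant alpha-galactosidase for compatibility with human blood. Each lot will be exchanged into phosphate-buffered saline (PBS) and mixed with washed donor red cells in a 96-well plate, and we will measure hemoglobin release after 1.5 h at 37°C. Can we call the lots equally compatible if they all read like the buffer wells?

That verdict could pass a mildly hemolytic lot. PBS by itself has been reported to let human red cells lyse, with albumin apparently reducing the loss. If your enzyme reduces it too, the reduction could offset real damage.

Plate bovine serum albumin at the enzyme's molarity beside PBS. Should albumin read lower, adopt it as zero only when another inert protein reads equally low. Failing that, give results against both, and require a rising dose response or specific inhibition before calling a borderline lot hemolytic. Compare the lots once that is settled.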